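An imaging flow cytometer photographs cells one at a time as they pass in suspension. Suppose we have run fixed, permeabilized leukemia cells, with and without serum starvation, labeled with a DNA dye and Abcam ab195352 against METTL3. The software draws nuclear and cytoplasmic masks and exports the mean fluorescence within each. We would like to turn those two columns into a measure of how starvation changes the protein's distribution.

Begin with what produces the light. Let N and C be the METTL3 concentrations in nucleus and cytoplasm, and let a and b be the signal obtained per unit of protein in each.

Nuclear mean = aN + nuclear background.

Cytoplasmic mean = bC + cytoplasmic background.

Subtracting and dividing gives:

R = (nuclear mean − nuclear background) / (cytoplasmic mean − cytoplasmic background) = (a/b)(N/C).

Thus R approximates N/C only when a and b are comparable. For ab195352 in fixed cells, b is close to zero, possibly because the epitope is hidden, although that is unproven. R is inflated, and an increase in C disappears into noise. Collecting more events or redrawing masks cannot restore it, and no correction factor is known.

Knockdown lowers N and C, so staining falls convincingly whatever b is. Western blots use denatured protein, in which this antibody recognizes both pools. Neither test measures b.

The procedure follows from this.

1. Make b useful by staining fresh samples with Proteintech 15073-1-AP, which detects both pools.
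2. Distinguish bC from background by titrating for the best separation of control and METTL3-depleted cells within both masks.
3. Raise C deliberately. Try 24 hours of 5 mM aspirin plus 3 mM nicotinamide, a breast cancer cell treatment that needs confirming in leukemia cells.
4. Assess N and C independently. For every condition, blot whole-cell lysate and both fractions for METTL3 and compartment markers.
5. Where practical, bypass the epitope by expressing tagged METTL3 in depleted cells. Both stains should report the same shift with your suspension fixation protocol.
6. When the positive control registers, compute R per cell, and report its numerator and denominator too.

Expect agreement with fractionation in direction only. If clean cytoplasmic fractions gain protein while the denominator stays flat, suspect that b is still too small. These checks matter because the antibody evidence comes from a single laboratory, and each lot and cell type needs validation.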